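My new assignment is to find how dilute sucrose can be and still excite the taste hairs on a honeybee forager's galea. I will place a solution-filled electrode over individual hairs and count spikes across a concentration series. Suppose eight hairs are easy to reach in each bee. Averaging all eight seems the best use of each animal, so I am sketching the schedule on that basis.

Each count will include whatever fires when the solution touches the hair, and the solvent is a stimulus too. On the worker bumblebee galea, A-type sensilla 4–6 fire more to water than 1–3, and in practice sorting does not separate those spikes from the main sugar neuron's. Subtracting a blank is unsafe there, because the background changes: lactose, xylose and mannose above about 10 mM switch it off.

That map belongs to commercial Bombus terrestris audax workers. For honeybees I should assume neither that my eight hairs are equivalent nor that the first three are quiet.

I will therefore begin by applying demineralised water to all eight positions in a few foragers. Similarly low firing everywhere lets me keep all eight; otherwise I keep only the quiet positions. That set then gets water and sucrose, including 10, 100 and 1,000 mM, in every bee. I will fit a mixed model with bee as a random effect, test each concentration against water, and report the lowest that exceeds it at post hoc p<0.05.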